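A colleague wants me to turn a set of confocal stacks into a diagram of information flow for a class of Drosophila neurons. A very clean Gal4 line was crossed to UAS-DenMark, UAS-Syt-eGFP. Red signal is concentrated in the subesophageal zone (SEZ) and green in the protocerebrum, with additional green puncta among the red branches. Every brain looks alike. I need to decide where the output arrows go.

These images record whatever the reporter expresses, whether or not Gal4 caused it. This stock can give green SEZ staining with unrelated drivers, so an arrow for local output could be false. A clean driver cannot prevent that, and the brains would agree anyway because they share the reporter.

My first job is to cross that stock to flies without Gal4, then stain and image the offspring beside fresh experimental brains at identical settings. Leaving out the primary antibody would not reveal unwanted GFP. The artifact rests on one laboratory's qualitative observation, so a blank SEZ in my controls would settle the worry.

I will also map the cells with a membrane marker. Puncta count only if they follow those branches in single sections and clearly exceed the range of control signal there. Ambiguous cases need tagged Bruchpilot-short, with its own driverless control.

For now, my diagram will suggest SEZ input and protocerebral output. The caption will mention the SEZ puncta and explain that possible reporter background leaves local output unproven.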